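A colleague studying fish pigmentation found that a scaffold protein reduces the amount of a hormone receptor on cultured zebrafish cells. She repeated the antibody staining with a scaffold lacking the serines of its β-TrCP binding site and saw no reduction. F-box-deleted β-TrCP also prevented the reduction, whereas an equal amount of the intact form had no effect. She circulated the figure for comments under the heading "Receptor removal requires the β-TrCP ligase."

The heading should read "Receptor removal requires an intact motif and is blocked by a motif-binding β-TrCP fragment." Removing the serines destroys the site, and the fragment covers it, so any other protein docking there could be shut out both times. Intact β-TrCP cannot settle this, because equal expression need not mean equal occupancy.

To earn the original heading, she should knock out every β-TrCP paralog in her line and prepare an add-back derivative. Parental, knockout and restored cells should each receive empty vector, normal scaffold or mutant scaffold. She should divide staining by the empty-vector value from the same background, since losing the ligase can itself shift surface levels.

If the normal scaffold becomes as weak as the mutant and recovers with add-back, her claim stands in those cells. If it still beats the mutant, a ligase-independent role for the motif is supported. Activity remaining after knockdown would be inconclusive.

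The precedent, HIV-1 Vpu, is disputed between laboratories and may not extend to fish, which is why she needs her own test.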